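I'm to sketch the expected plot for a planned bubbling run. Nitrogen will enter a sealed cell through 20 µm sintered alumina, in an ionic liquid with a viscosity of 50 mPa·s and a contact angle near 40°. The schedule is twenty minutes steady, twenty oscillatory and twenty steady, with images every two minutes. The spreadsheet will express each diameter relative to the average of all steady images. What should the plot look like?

My first sketch would be a dip between two level shoulders. But bracketing a treatment assumes that the system goes back to where it began. If the treatment leaves something behind, the closing reference contains part of the effect, and averaging the brackets subtracts that part from the answer.

For this sort of diffuser and liquid, the right shoulder should sit about 25–45% below the left, though I have only one apparatus's behaviour to go on. Liquid pulled into the pores during reverse pulses is probably responsible. Suppose the three levels were 100, 50 and 70. The spreadsheet would use 85 as its reference and show a 41% reduction instead of 50%. Someone might also read the unequal shoulders as drift and "correct" them.

I'll draw a high plateau, a drop and an incomplete rebound, and ask for the formula to be changed. The baseline must consist solely of images taken before the clean, dry diffuser has met any oscillation, including tuning. Drift should be estimated within that opening block. The closing block gets its own colour, labelled by time since switching, and should be extended well past 30 minutes. Since recovery may not come until the diffuser is dried, I'll keep those points out of the reference even if they level off.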